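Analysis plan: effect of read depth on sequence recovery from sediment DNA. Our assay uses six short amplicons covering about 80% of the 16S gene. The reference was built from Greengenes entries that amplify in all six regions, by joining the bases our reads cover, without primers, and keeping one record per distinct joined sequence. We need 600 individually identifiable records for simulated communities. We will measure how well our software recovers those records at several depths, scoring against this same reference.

**Sample size.** We will draw 600 records without replacement and use all of them.

Oversampling is necessary when reference entries are defined by the full gene but only part of it is read. Close relatives can then differ solely in unread positions, and a six-region panel leaves most unclustered Greengenes entries non-unique. Our records are defined by the sequenced bases themselves, with duplicates removed. Every record amplifies and differs from every other somewhere that we read. The unique fraction is therefore 1 by construction, and no allowance for losses is needed.

**Procedure.**

1. We will freeze the reference version, primer list and read lengths, so that the simulated reads cover exactly the bases used to build the records.
2. We will select the 600 records with a recorded random seed and divide them among communities with known relative abundances.
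3. We will simulate reads from all six regions at each depth, with independent replicates. Error-free reads will provide a baseline, and a second set will use our instrument's error profile.
4. We will assign reads to regions by primer and fit a single abundance vector to all regions by maximum likelihood, searching the complete reference.
5. We will apply a detection threshold fixed in advance. Recall will be the fraction of input records detected, and precision will be the fraction of detected records that were in the input.
6. We will plot precision, recall and abundance error against depth, showing the spread among replicates. We will choose the lowest depth that meets our preset targets.

**Interpretation.** Exact record matching is the appropriate score. Errors can arise from sparse reads, sequencing mistakes or the fitting of mixtures, but no two records have identical expected reads. Our conclusions will concern recovery of these joined sequences, which are the units the study sets out to measure.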